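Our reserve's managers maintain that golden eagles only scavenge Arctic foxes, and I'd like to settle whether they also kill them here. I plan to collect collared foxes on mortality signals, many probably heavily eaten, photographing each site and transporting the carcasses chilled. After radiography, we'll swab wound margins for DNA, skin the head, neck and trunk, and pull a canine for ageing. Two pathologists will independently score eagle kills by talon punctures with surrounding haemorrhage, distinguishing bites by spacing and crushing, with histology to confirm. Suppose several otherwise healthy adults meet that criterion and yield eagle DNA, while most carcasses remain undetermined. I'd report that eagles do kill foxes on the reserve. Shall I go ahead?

The likeliest way to convict an eagle wrongly is to mistake feeding for killing. A scavenging bird leaves DNA and can puncture a carcass while gripping it, so neither finding would answer the managers alone. Your criterion, however, requires haemorrhage around the punctures, which points to a working circulation when the talons went in. Blood pooling after death or freeze-thaw leakage can mimic bruising, but skinning and histology should help separate diffuse staining from bleeding along a wound track, and chilled transport adds no freezing damage.

Another possibility is that a red fox or other carnivore made the kill and an eagle then fed, depositing DNA on the wounds. That would be worrying if the swabs identified the killer, but here they only corroborate wounds classified by spacing and crushing. Skinning the head and neck exposes the usual sites of killing bites, and radiography should reveal shot or major fractures. Feeding could erase such evidence in one carcass, but it is unlikely to leave several healthy adults with convincing, haemorrhagic talon wounds as well.

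Eagles might also be finishing off weakened animals, or finding collared foxes easier to catch. The condition of your cases argues against the first, and either would still be killing. Likewise, heavy consumption and the many undetermined carcasses could badly bias an estimate of how often eagles kill, but you are only claiming that it happens. Unreadable carcasses do not weaken the readable ones.

I would go ahead as planned. If several foxes meet your criterion and yield eagle DNA, the risk that scavenging explains them all is low, and I would be quite confident reporting that golden eagles do kill Arctic foxes on the reserve.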